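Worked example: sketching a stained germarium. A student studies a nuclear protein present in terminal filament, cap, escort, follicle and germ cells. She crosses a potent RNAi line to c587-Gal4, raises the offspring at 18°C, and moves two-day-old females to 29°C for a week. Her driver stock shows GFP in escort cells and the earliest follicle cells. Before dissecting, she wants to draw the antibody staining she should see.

Most people would erase the protein from the green cells and leave all other nuclei bright. That drawing gets the cap cells wrong. A little Gal4 can probably make an effective dose of hairpin without making visible GFP, and c587 also acts in most larval somatic precursors. Cool rearing does not guarantee protection, nor can adult replenishment be assumed.

She should draw escort nuclei nearly blank, early follicle nuclei depleted, and **cap nuclei faint or blank**. Germ cell nuclei stay bright. The terminal filament gets the label "presumably retained, unverified."

This prediction has only qualitative support from a few targets, and a stable protein might persist. To check it, she should stain before and after the shift, find cap cells by PZ1444 labeling, shape and position, and divide their background-subtracted intensity by that of control cap cells. Germ cells provide the staining reference, and a second hairpin tests the pattern. If cap cells are depleted, any stem cell loss could originate there as well as in escort cells.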